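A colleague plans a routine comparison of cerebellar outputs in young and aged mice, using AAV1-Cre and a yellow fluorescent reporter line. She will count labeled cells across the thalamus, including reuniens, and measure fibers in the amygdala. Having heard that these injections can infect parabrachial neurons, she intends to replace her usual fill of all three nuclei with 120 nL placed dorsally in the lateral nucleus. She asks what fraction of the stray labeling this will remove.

Shrinking the injection and checking that the spot looks contained is what nearly everyone would try first, but no fraction can be promised. A small dorsal injection is workable without having been shown to be better, and it can miss real targets.

With AAV1-eGFP-Cre in Ai14 mice, fills of all three nuclei leak more and give dense ipsilateral fibers in the central and basomedial amygdala. Lateral nucleus injections label mainly established targets, yet still give sparse contralateral amygdala fibers and some reuniens and suprachiasmatic cells. That contrast cannot measure the benefit of lower volume, because the nuclei infected and the side examined also differ. Very little Cre activates the reporter, and even contained injections tend to infect some parabrachial neurons. She should check for the same in her line.

She can keep her dorsal placement, away from the superior cerebellar peduncle. In both age groups she should then inspect the entire ipsilateral parabrachial nucleus and its targets, plus the interposed, vestibular and cochlear nuclei, which 120 nL can still reach. Yellow parabrachial cells are not proof of leakage, as that region receives cerebellar input. She should also compare her map with conventional tracing, since a leak can repeat in every mouse.

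Because reuniens and amygdala matter to her conclusions, she should add a red marker that is Cre-independent and does not cross synapses. Red parabrachial cell bodies would suggest leakage or retrograde uptake. Their absence would be reassuring without excluding trace infection. Where direct infection is substantial, she should first try excluding those mice and see whether the targets persist.

The most important revision concerns her claims. She should compare established targets between ages as planned, and withhold any cerebellar interpretation of reuniens or amygdala until each proposed connection is independently confirmed, for example by retrograde tracing.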